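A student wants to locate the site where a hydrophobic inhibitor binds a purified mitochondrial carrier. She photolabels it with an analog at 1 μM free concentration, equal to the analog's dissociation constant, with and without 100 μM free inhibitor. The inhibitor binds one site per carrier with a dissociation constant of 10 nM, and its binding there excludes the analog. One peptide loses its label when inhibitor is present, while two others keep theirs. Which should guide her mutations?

Labeling tracks probe occupancy. Empty, probe-bound and inhibitor-bound sites have weights 1, P/Kp and L/KL, each ratio being free concentration over dissociation constant. Dividing probe occupancy with inhibitor by occupancy without it gives the fraction remaining:

(1 + P/Kp)/(1 + P/Kp + L/KL).

Real sites can stay labeled when a weak competitor leaves L/KL small, or when both molecules fit together. Here binding is mutually exclusive and L/KL is 10,000, so the fraction is 2/10,002, essentially zero. Ordinary competition therefore identifies the site. She should follow the peptide that lost its label and set the others aside.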